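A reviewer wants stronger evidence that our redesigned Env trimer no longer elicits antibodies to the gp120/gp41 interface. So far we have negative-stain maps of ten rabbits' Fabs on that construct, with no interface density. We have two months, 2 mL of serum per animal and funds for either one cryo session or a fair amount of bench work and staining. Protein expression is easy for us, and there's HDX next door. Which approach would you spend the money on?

Spend it on bench work and staining. The reviewer needs evidence that you would have detected interface antibodies had they been there, and the immunogen-matched trimer alone can miss them even when all ten maps agree. One cryo session would mostly sharpen the sites you already see in one or two rabbits.

1. Map each rabbit's Fabs separately on a heterologous trimer and the parental trimer. A heterologous probe can reveal antibodies to conserved sites such as the fusion peptide, possibly because dominant strain-specific Fabs drop out. Choose a stable, native-like trimer from the same clade that conserves the interface and binds your sera in ELISA. The parent helps because the redesign may hide the interface in your probe even though antibodies arose against it when trimers opened or degraded in vivo. Purify IgG from 1 mL per rabbit, use 0.5 to 1 mg of Fab per 15 µg of trimer, and run focused classification on equal particle counts. Count interface density on any probe as a response. Run sera from parent-immunized rabbits on the same probes if you can get them, as they are your best positive control.

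2. Measure the detection limit. Titrate an interface Fab that binds your probes, such as 35O22, 8ANC195 or PGT151, into nonimmune rabbit Fab at roughly 1, 0.1 and 0.01 percent by mass, and process it blind.

3. Test all ten sera independently of EM. Run competition ELISA or BLI against two or three interface mAbs, with preimmune serum and a distant-site mAb as controls. Base antibodies can block sterically, so also compare binding to interface-knockout trimers, after confirming that those fold properly. Intact IgG will catch weak binders that are lost as Fabs.

4. Look for trimer disassembly on each probe. Some interface antibodies break trimers apart and so remove themselves from your maps. Recheck discarded 2D classes now, stain the later SEC fractions, and compare a one-hour incubation with overnight. If you find Fab-bound protomers, repeat with a lightly crosslinked trimer that still binds the interface mAbs.

Allow two weeks for proteins and Fab, four for experiments and two for analysis. I'd skip HDX, since rare antibodies in a polyclonal mixture give too little protection for a convincing negative. Cryo becomes the better buy only if you find density that stain can't assign between base and interface.

If everything is negative, replace "no longer elicits" with "not detected in any of ten animals with these probes" and state the measured limit.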